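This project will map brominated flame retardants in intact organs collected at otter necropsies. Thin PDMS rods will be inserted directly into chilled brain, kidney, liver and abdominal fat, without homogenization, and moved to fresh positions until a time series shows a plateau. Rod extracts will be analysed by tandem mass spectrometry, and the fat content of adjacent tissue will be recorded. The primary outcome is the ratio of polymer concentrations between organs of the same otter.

All outcomes will be adjusted rod by rod for absorbed lipid, whose contaminant load would otherwise be attributed to the silicone. This can add a quarter or so when a rod gains slightly more than 1% in weight.

Each cleaned, dry rod will be weighed on a microbalance before insertion (m). On removal it will be wiped, briefly rinsed with water, dried and weighed again (w), giving f = (w − m) / m. The blank-subtracted amount A will yield C = A / [m(1 + Kf)]. Congener-specific lipid/PDMS partition coefficients will serve as K, with 23 substituted where none exists.

We will neither average f across organs nor impute it from fat content. Uptake can vary at least twofold among tissues, and lean kidney may transfer more lipid than fattier brain. That expectation has only slender support, from marine mammal homogenates, so it will supply no values for otters.

Blank and duplicate rods will establish weighing precision. Adjusted and unadjusted ratios will both be reported, noting that added weight only approximates lipid.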